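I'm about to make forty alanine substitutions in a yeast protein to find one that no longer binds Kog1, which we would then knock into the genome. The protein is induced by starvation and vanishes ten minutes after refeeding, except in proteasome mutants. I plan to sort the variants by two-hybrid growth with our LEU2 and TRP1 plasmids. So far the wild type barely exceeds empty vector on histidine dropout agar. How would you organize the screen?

That proteasome-dependent disappearance after refeeding matters most, because plating is itself a refeeding. Your wild type may be nearly absent, leaving no signal for a mutation to abolish.

Establish that signal first by casting MG-132 into the agar at 75 µM, with 0.5% DMSO and 0.003% SDS to get it into the cells. Add them at roughly 55°C. Shutting off TORC1 with rapamycin is a worse route, since colonies need that kinase and Kog1 is part of it.

Use −Leu/−Trp plates and separate histidine and adenine selections, each with a counterpart containing only solvent and detergent. Spot tenfold dilutions of wild type beside positive and negative controls, and give your existing strain three days at 30°C. These conditions are only lightly tested, so reduce the inhibitor if it impairs the controls.

Once wild type clearly beats background, screen the variants the same way. Keep those that lose selective growth, grow normally on −Leu/−Trp and reach wild-type protein levels on an immunoblot of treated cells. Confirm the binding defect in vitro before the knock-in.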